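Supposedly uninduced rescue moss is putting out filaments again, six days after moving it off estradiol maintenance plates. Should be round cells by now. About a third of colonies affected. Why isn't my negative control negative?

Most likely it is still running on the maintenance induction. Estradiol carries over in tissue and agar, and the rescue protein then has to decay or dilute out, so six days can be too short, especially for larger clumps. In a sensitive line, a few hundredths of a nanomolar can partly restore filaments, so maintain it on the lowest dose that works. Existing filaments won't round up, so score only new growth.

Fragment the tissue finely, wash it three times in hormone-free liquid medium, and plate thinly on fresh cellophane. Move the cellophane to new plates after one and three days, and allow 10 to 14 days before scoring. Regenerating from protoplasts gives an even cleaner start.

The next suspects are traces of estradiol in the plates and a leaky or mixed line. To separate them, put washed filament tips on both your current plates and a fresh batch made with estradiol-free glassware, then photograph the same tips daily. Carryover fades on both, contaminated medium sustains growth only on the old batch, and a leaky or mixed line keeps growing on both.

If growth persists, genotype those colonies for the native gene to exclude stray wild type. Then reisolate from single protoplasts or an early stock, keeping clones that are round without estradiol and rescued with it.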